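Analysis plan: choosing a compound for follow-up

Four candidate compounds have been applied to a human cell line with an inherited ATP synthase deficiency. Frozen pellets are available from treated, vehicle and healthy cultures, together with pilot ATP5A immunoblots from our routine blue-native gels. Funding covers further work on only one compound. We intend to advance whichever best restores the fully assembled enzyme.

The ranking will rest on high-resolution clear-native PAGE. The pilot blots are unsuitable because Coomassie G-250 can release F1 from intact enzyme, so apparent rescue could reflect resistance to the dye. Switching detergents would leave that possibility open. Evidence for this partial dissociation is qualitative, and no correction factor is established.

All pellets will be solubilised at one titrated ratio of dodecyl maltoside (DDM) to protein. Cleared, Coomassie-free samples containing 5–10 µg of protein will be loaded with glycerol and Ponceau S on cold 3–12% gels. Charge will come from 0.05% sodium deoxycholate and 0.02% DDM in a cathode buffer of 50 mM Tricine and 15 mM bis-tris, opposite 50 mM bis-tris-HCl, both near pH 7.0.

The endpoint is holoenzyme signal, near 610 kDa, divided by total lane ATP5A. ATP8 probing will verify the band, and healthy cultures must show minimal free F1. One extract run in both systems will test for dye-dependent release. Because the endpoint is semi-quantitative, closely scoring compounds will count as tied.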